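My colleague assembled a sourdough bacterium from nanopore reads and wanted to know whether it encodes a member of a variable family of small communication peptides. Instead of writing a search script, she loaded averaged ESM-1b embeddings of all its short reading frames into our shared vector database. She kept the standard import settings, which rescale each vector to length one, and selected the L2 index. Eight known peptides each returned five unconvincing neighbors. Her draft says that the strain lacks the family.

The claim of absence should wait, because the import step turned this into a cosine search. Between unit vectors, squared L2 distance is 2(1 − cos θ), so the two give the same order whatever the index is called. Across a whole genome, that order can put unrelated reading frames ahead of a divergent relative. Eight queries offer little protection, since all can fail together. Loss of vector magnitude is the suspected cause, though it has not been demonstrated.

She should rebuild the collection from the original averages with rescaling turned off, and embed the queries the same way. She can then take the smallest values of √Σ(qᵢ − xᵢ)², or use Σ|qᵢ − xᵢ| if the database offers L1.

Not every group sees this advantage, so she should test it here. She can add a known peptide to the full collection and see whether the other seven retrieve it within their first five hits, repeating for each member. If that works and inspection of the new shortlist still finds nothing, she can write "not detected."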